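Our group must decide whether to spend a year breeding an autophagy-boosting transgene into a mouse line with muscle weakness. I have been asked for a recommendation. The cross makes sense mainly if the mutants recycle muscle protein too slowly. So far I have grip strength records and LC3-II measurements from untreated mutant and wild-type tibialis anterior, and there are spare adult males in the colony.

My recommendation hangs on turnover, and these snapshots could hide a defect if formation and clearance have both slowed. I need to see what piles up under colchicine.

I could also wrongly cancel the cross if the assay produces no signal. Fed mice ordinarily accumulate LC3-II, yet some labs find otherwise, so a pilot in our fed wild types comes first and determines sample size.

The schedule is 0.4 mg/kg or vehicle, given intraperitoneally at 0 and 24 hours, with tissue taken at 48. I'll run both genotypes on common blots, correct for loading, and compare their colchicine-minus-vehicle differences through an interaction test.

Should the pilot fail, I won't try 0.6 mg/kg, a potentially fatal dose. I'll request approval for additional arms fasted during treatment, with water, close supervision and the briefest fast that works. Our weak mutants may not tolerate much.

Reduced flux, backed by electron microscopy and an LC3 mRNA check, would support breeding. A fasting-only deficit would support just an induced-flux rationale. Without accumulation in fed controls, my memo must say that basal flux is unresolved.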